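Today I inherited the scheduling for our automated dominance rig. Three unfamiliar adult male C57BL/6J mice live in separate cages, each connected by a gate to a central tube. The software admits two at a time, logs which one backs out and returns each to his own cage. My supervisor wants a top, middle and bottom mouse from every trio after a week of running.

What would create a hierarchy here? The gates never let one male into another's territory. Automated or not, these are strangers meeting only in a tube, so I should expect frequent reversals all week. A short push probably gives too little territorial experience to establish dominance.

I'll therefore schedule resident-intruder sessions first. Each mouse visits each rival's home cage for 30 to 60 minutes under dim red light, making six sessions per trio. They still live alone between sessions.

From video I'll total fleeing, avoidance, curling up and upright fending, then compute A/(A+B) from the two opponents' durations. The relatively more defensive mouse should rank lower. I won't predict rank from attacks or small weight differences.

Then the rig can run two round robins a day, the second in reverse order, for at least seven days. I'll accept ranks once they survive four round robins unchanged and winners repeat above the chance rate of one half.

Other labs have had mixed results, so I'll check the benefit against rig-only trios on the same timeline.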